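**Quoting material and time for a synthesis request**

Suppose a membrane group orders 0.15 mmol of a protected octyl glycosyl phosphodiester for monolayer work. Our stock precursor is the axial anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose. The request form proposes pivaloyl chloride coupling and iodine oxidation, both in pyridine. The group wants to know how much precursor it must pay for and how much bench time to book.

1. **Base the quotation on 2,6-lutidine.** The proposed pyridine can attach to this sugar's anomeric carbon and turn a substantial share into an N-glycosyl pyridinium salt. Lutidine's crowded nitrogen is much less nucleophilic.
2. **Divide the order by 0.30.** Isolated yields in lutidine typically run at 30–40%, so this order calls for 0.5 mmol of precursor. Promise no saving over pyridine, because a higher yield is not established.
3. **Cost the coupling reagents.** At this scale, the precursor is stirred with 2.0 mmol of octanol and 2.25 mmol of pivaloyl chloride in 12 mL of dry lutidine.
4. **Allow two days for coupling at room temperature.** One is usually enough, but ³¹P NMR sometimes shows that a second is needed.
5. **Specify a pyridine-free oxidation.** The salt could originate in either stage, so use 0.75 mmol of iodine in 50:1 lutidine/water at 0 °C for one hour.
6. **Issue the quotation.** Charge for 0.5 mmol of precursor, and book two days plus time for oxidation and purification.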